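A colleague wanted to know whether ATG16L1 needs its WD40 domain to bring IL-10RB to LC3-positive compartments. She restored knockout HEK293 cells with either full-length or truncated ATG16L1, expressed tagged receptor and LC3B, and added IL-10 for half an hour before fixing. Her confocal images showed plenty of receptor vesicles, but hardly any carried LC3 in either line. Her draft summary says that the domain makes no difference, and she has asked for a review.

Repeat the experiment with bafilomycin A1 added before the IL-10. Try 75–100 nM for one to two hours, then 50 ng/ml IL-10 for 30 minutes with the drug still present. The receptor probably meets LC3 so briefly that ligand alone leaves both lines near background, hiding any difference. Slowing turnover should reveal a higher LC3-positive fraction of vesicles with full-length ATG16L1. Although bafilomycin blocks some WD40-dependent lipidation, it does not abolish this readout. The evidence is limited, so settle the timing on these two lines before concluding anything.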